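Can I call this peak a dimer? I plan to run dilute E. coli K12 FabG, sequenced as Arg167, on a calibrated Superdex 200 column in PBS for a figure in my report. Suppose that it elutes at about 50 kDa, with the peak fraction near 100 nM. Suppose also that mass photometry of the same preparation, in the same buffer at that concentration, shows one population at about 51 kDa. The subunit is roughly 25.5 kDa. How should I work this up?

Yes, call it a dimer and process the trace in the normal way.

Elution volume misleads when it is the only basis for counting subunits, even if a crystal structure agrees. The notable FabG case is the unreduced DE3 protein, which elutes mainly like a tetramer but is mostly a hexamer. That assembly depends on a disulfide requiring Cys167. It is the reason to check the sequence, compare reducing and nonreducing gels, and obtain masses by mass photometry and a native mass spectrometry concentration series.

In your case, the deciding fact is that you would have a direct mass for the same material under matching conditions. Dividing 51 by 25.5 gives two, whatever governs its passage through the resin. A dimer is also expected for dilute Arg167 protein, which exchanges between dimer and tetramer according to concentration.

Here is the workup.

1. Record the void volume, V0, the total column volume, Vt, and the elution volume, Ve, of each standard, using the same buffer and flow rate as for your sample.
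2. Calculate Kav = (Ve − V0)/(Vt − V0) for each standard.
3. Fit a straight line to Kav against the logarithm of molecular mass, using standards that bracket your peak.
4. Calculate Kav for FabG, read its mass from the line, and label that value as an apparent mass.
5. Put the mass photometry histogram beside the chromatogram, since it supports the subunit count.
6. State the variant, buffer, absence or presence of reductant, and concentration in the legend. Give the concentration of the peak fraction as well as the load, because the column dilutes the sample.

You do not need a hunt for linked chains to make this statement. Write that K12 FabG (Arg167) is a dimer at about 100 nM in PBS, and finish the figure.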